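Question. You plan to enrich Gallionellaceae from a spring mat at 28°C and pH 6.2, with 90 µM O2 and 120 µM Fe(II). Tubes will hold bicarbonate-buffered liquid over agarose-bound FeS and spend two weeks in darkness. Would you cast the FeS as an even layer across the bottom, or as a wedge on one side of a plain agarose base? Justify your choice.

Model answer. Overgrowth by algae is the obvious concern, but they cannot photosynthesise in the dark.

More important is that these cells make a dense solid in a medium that cannot support it. Organisms attached to a sinking product experience the chemistry of wherever it lands, however suitable the liquid above. Here the product is iron oxide, and an even layer leaves it nowhere to land except FeS, where oxygen is nearly zero. That is probably why flat plugs enrich less well, and it could make a cultivable population seem reluctant to grow.

I would choose the wedge, leaving an FeS-free shelf to receive the cells. In a 10 mL tube, set 1–2 mL of medium containing 0.5% agarose. Mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave, and set 0.5–0.8 mL on one side at 45°. Add 4 mL of liquid matched to the spring's Na, K, Mg and Ca, with air above it. Follow O2 and Fe(II) at the shelf in sterile tubes for two weeks, adjusting plug size or liquid depth toward the spring's values.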